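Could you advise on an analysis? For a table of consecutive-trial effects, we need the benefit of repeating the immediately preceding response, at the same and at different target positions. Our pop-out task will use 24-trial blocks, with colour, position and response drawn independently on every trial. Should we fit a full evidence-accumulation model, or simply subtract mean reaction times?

Colour priming is the usual worry, but your independent draws spread it evenly across the conditions. More interesting is that you look only one step into the past, which misleads when the result is taken to describe all of it. Priming that seems position-bound at lag one can appear elsewhere at older lags, so a general claim of specificity would need those lags and a comparison of graded, strict and complete transfer.

Your table, though, asks for the lag-one effect itself. With independent randomisation, older responses match equally often in all your cells, adding noise without bias. Use the subtraction. Take switch minus repeat for each participant and position category, and tabulate the means with confidence intervals.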